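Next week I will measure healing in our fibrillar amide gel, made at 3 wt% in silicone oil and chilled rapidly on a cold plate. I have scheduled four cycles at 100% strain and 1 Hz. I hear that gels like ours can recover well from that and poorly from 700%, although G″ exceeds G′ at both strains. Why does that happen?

Recovery can indeed fall from nearly complete to roughly a tenth after prolonged 700% shear, but the moduli alone cannot say why. Perhaps gentle flow spares network connections that harder shear removes. Slip, edge cracking or lost sample could also depress the reading, and longer shearing or shorter rests might enlarge the difference.

Run fresh duplicates at both strains on one schedule, reporting each as 100 × recovered G′ / initial G′. Hold the gel responsible for a large drop only if it persists, with an unbroken edge, on rougher plates or at another gap.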